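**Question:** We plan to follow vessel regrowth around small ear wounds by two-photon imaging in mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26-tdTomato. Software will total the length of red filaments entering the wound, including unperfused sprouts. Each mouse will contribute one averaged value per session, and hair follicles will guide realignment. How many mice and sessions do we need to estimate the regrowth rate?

**Best answer:** People will warn you about treating fields as replicates, but averaging within each mouse takes care of that. What affects your power calculation more is that one signal defines the thing measured. Where a signal's exclusivity hasn't been tested, other sources may contribute, and their contribution recurs with every repeat. The Legiolert water test has this weakness: unrelated bacteria living in a tap can mimic *Legionella pneumophila*, giving consistent and wrong counts visit after visit.

Skin contains sensory fibres, which are thin, branch, and grow into wounds. If they are red, your software will take them for unperfused sprouts. You would overestimate vessel length and size the study on a blend of nerve and vessel growth.

There is good reason to suspect this. Your strain recombines in nearly all dorsal root and nodose sensory neurons, probably through short-lived embryonic promoter activity, while sparing sympathetic stellate neurons. Their axons probably fluoresce, though their visibility in ear skin needs testing.

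Before fixing numbers, count red NeuN-positive neurons in cervical dorsal root ganglia from several untreated adults. Stain a few healing ears for CD31 and an axonal marker, and see which structures the software traces. If it follows nerves, consider Tie2-Cre, which spares dorsal root neurons but also labels blood lineages, and check it in the same way. Then set your sample size and imaging interval from the variance and growth rate of confirmed vessels.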